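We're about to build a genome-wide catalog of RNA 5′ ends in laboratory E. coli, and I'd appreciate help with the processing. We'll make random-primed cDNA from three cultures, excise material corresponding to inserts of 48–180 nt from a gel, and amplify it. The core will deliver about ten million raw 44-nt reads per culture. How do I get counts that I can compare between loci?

Gel-selected libraries of this kind contain many inserts shorter than the slice suggests. Be prepared for adapter in about half your reads. Whole-read alignment would drop them and shortchange loci that mostly produce short inserts.

The evidence for that proportion is limited, so measure yours by finding the 3′ adapter in a sample from each culture and plotting its start. With little adapter and nearly complete alignment, process the reads normally.

With abundant adapter, work in rounds. Remove and save the exact genome matches, take one base off the 3′ end of each remaining read, and search again. Try ending at 14–16 nt, accepting only lengths where real reads map clearly more often than shuffled controls.

Build the catalog by 5′ coordinate, strand and matched length, as loci can have different length profiles. Assign 1/n to each of a read's n locations, and maintain unique-only counts too. Mark an insert as short only when adapter follows the match. Then compare loci length by length, keeping the differences that unique reads support.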